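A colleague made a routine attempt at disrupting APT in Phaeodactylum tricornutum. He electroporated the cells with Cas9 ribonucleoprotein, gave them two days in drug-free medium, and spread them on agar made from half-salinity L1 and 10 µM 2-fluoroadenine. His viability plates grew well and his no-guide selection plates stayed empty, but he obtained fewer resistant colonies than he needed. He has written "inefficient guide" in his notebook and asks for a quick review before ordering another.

Blaming the guide would confuse the number of cells edited with the number that managed to form colonies. His agar lacked adenine, so it probably recovered considerably fewer knockouts than it could have. His controls cannot reveal that loss, because neither contains newly edited cells.

He should repeat the experiment with the same guide and add 5 µg/ml adenine to the 10 µM 2-fluoroadenine plates. He may object that adenine is toxic to the parent strain and that APT mutants have no obvious use for it. Even so, it helps them through selection without letting unedited cells take over. The reason remains unresolved.

Since little evidence fixes how large the improvement will be, he should spread half of the repeat on each recipe, with no-guide cells on both. After a fortnight or more, he should restreak survivors and check both alleles. The figure to compare is colony number times the confirmed edited fraction, divided by cells plated. If that remains poor with adenine, he then has reason to examine the guide and its delivery.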